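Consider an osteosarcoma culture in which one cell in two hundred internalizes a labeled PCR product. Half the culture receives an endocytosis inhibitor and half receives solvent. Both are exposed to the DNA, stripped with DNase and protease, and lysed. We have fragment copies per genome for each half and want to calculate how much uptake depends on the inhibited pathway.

One normally equates the treated-to-control ratio with the uptake remaining, which assumes that the drug opens no new way in. Yet it may damage any cell's membrane, admitting DNA that stripping does not reliably remove.

Let a fraction f of N cells take up q copies each, so the control contains Nfq copies. The drug leaves a proportion r of this uptake, giving rNfq. It also makes a fraction d leaky, each admitting kq copies, which adds Ndkq. Dividing the treated total by the control gives

R ≈ r + kd/f.

Here 1/f is 200. If k is 1, leakage in 0.5% of cells conceals total inhibition, and leakage in 5% turns it into a tenfold rise.

Thus R approximates r only when kd/f is well below the decrease sought. Measure f by counting cells with internal label, d with an impermeant dye during exposure, and k from relative probe brightness. Adjust the dose until the condition holds, repeating for every drug and cell type, and require independent inhibitors to agree. This simple model has not been validated, so check its verdict against cell appearance and DNA-positive counts.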